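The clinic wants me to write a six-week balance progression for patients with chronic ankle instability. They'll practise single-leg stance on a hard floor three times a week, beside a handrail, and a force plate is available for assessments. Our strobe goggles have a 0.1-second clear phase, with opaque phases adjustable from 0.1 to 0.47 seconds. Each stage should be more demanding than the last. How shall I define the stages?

A progression depends on knowing which way is harder. I can't read that from a control that trades one kind of challenge against another, because the net demand could rise, stall or fall.

Lengthening the opaque phase would move patients from 50% to 82.5% occlusion, but also from 5 Hz down to 1.75. If I simply advanced the dial, I might start them on the toughest condition, then record their steadier stance at the next as recovery.

The goggle levels aren't successive doses of disruption. For this exercise, healthy adults hit a plateau by roughly 50% occlusion, and patients like ours may sway more at the quick setting. The support for that is limited, and nobody has established whether flicker, a switch to other senses or practice explains it.

I'll build the stages on surface softness, which does grade sway, going from floor to firmer foam to softer foam with normal vision. Before adding goggles, I'll measure each patient's sway velocity at both extremes, alongside eyes open and eyes closed, varying the order across repeats and noting touchdowns. I'll do this on every surface where I mean to use them. A strobe setting will become a later stage only if it measurably increases that patient's difficulty.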